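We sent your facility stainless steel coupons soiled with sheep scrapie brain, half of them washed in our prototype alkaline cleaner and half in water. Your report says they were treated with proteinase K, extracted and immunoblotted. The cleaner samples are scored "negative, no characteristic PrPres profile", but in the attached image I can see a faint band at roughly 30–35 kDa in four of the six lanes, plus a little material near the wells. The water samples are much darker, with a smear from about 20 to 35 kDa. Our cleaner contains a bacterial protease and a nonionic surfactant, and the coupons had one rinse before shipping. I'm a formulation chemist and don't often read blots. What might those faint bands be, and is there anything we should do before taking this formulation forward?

Those bands could well be residual prion protein, so treat the result as reduced signal rather than negative. Proteinase K normally trims the disease-associated form to about 19 to 30 kDa, the "characteristic profile", but material dried and digested on steel can survive at its original size. Requiring that profile can therefore pass a contaminated coupon. Your water controls also extend to 35 kDa, which fits, though this behaviour needs confirming for sheep scrapie on coupons. The material near the wells may be aggregated prion protein.

Alternatively, the bands could be normal prion protein that escaped digestion, perhaps because cleaner residue inhibited the enzyme. Less likely, the antibodies are cross-reacting with your protease or proteinase K, since both can run near that position.

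Before advancing, ask for the blot to be rescored for all signal, and for a repeat with thoroughly rinsed coupons. Include healthy-brain and unsoiled coupons put through your cleaner, a second prion antibody against a different site, and a blot without primary antibody. Water-washed healthy-brain coupons should show a clear band before digestion and none after. Bands confined to scrapie coupons and seen with both antibodies then indicate residual prion protein, whatever their size. Bands on unsoiled coupons indicate a reagent artefact, while bands on healthy-brain coupons but not unsoiled ones suggest incomplete digestion.

Request undigested samples and a dilution series of the water control too, to estimate the reduction. One rinse may have left protease working during shipping, flattering the result.

If the bands are real, adjust contact time, temperature or alkalinity. Even a blank blot needs a seeding assay such as RT-QuIC, then a bioassay, to support an inactivation claim.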